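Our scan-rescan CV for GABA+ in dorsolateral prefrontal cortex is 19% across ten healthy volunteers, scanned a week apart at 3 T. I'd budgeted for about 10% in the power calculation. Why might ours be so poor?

Most likely you have a few poor spectra, since 10 to 15% is achievable there but the region is awkward to shim and close to the scalp. Plot the ten pairs and overlay each person's difference spectra first. With so few people, one bad scan can produce your figure, and its 95% interval is roughly 13 to 33% anyway.

Check the arithmetic too. The within-person SD is the SD of the differences divided by the square root of two, and omitting that step turns 13% into 19%. After that, I'd look at these in order:

- Motion or drift may be causing subtraction errors. Look for residual choline at 3.2 ppm and jumps or slopes in the frequency trace. Realign individual transients, drop corrupted pairs, pad the head and scan before fMRI or diffusion.
- Scalp lipid or poor shimming may be distorting the fit. Look for signal around 1.3 ppm, rolling baselines or NAA linewidths above 10 Hz. Move the voxel inward, add saturation bands and reshim.
- The signal may be too weak, particularly below about 20 ml or eight minutes. Aim for 27 ml and 320 transients.
- Placement may differ between visits. Compare voxel overlap and grey matter fractions, then use automated positioning or screenshots, plus tissue correction.
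- The reference may be unstable. If the CV is much better against creatine than water, or the reverse, investigate the worse denominator.

The quickest discriminator is to fit alternate ON/OFF pairs from each existing scan as two datasets. Divide their CV by 1.4 to estimate the full scan's noise contribution. If that approaches 19%, you need more signal or a more constrained fit. If it's much lower, pursue artefacts and placement.

Retest after the fixes. If you remain at 19%, you'll need about 3.6 times the sample for a within-person comparison, or about 1.8 times if you average two independently positioned scans per time point.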